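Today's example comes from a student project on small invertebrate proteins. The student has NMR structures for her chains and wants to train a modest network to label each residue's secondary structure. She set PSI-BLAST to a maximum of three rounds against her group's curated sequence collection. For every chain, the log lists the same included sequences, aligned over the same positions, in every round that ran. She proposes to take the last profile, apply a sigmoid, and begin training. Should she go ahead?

Ask yourselves when the last profile would be a poor choice. In a large database, successive rounds bring in ever more distant relatives. Their helices may end elsewhere, and their loops may take other shapes, which probably blurs the information about the query. In that setting, feeding the network the first two profiles side by side can gain a point or two. Not every lab sees that gain, so you would confirm it on your own validation set.

Now look at her logs. Nothing joined after the first round, and the alignments stayed put. Her last profile rests on the same evidence as her first, and stacking them would essentially duplicate the columns. She can go ahead.

So here is the ordinary procedure. First, she searches each full sequence with `-num_iterations 3`, a generous hit limit, and the conventional inclusion E-value of 0.001. The program stops by itself at convergence. She writes the profile using `-out_ascii_pssm` and `-save_pssm_after_last_round`.

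Second, she opens a few files and confirms that there is one row per residue. She takes the twenty log-odds columns and leaves the percentages aside.

Third, she converts each score x to 1/(1 + exp(−x)) and attaches the one-hot encoding. The sigmoid does compress strong scores, but any cost is likely to be slight. She can compare it with raw values during normal tuning.

Fourth, she trains with several seeds and makes her choices on validation data, bootstrapping over chains before believing a narrow difference.

Finally, she measures accuracy just once, on test chains with less than 25% identity to anything used for training or validation. A set she has tuned against will flatter her.

If she later moves to UniRef90 and sees the hit lists growing, the choice of round will deserve another look. For these searches, the last profile serves perfectly well.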